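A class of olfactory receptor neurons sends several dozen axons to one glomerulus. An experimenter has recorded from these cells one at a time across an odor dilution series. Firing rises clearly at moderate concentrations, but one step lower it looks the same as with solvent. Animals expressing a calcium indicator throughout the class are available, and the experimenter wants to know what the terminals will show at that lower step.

Begin with how spikes are counted. A Poisson neuron firing at rate r for time T has count variance rT, so its measured rate has standard deviation σ = √(r/T). A weak odor adds Δr, which is easily lost in σ.

The glomerulus sums N axons on every trial. Their increments total NΔr, while independent fluctuations grow only to σ√N. Detectability is therefore d′ = Δr√N/σ. Averaging electrode recordings rarely catches up, because each recording adds one cell and each imaged animal adds dozens.

Treat the electrode null as an upper bound, choosing Δr from its confidence interval and the dose-response curve. With high convergence, expect a small, detectable signal. Measure ΔF/F across all labeled terminals together, average repeats within animals, and check that it exceeds solvent and grows with concentration. Correlated firing and optical noise reduce the gain, and direct evidence is narrow, so bracket the threshold yourself.

This derivation assumes that calcium follows firing. Treatments can uncouple them, so compare spike dose-response curves before claiming altered receptor sensitivity.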